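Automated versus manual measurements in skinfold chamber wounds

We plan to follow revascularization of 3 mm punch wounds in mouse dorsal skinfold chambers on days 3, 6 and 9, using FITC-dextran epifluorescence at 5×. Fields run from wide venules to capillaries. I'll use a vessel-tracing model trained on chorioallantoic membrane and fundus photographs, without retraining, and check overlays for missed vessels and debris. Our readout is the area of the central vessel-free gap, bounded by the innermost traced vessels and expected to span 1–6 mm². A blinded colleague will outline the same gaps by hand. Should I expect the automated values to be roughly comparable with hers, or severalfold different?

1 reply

Start with how far the boundary would have to move. Gaps of 1–6 mm², treated as circles, have radii of about 0.56–1.38 mm. To triple the area, the model would have to place the edge roughly 0.4 mm too far out around the entire smallest gap. For the largest, even tracing back to the original punch margin only takes you to about 7 mm².

The obvious worry is that a model trained on membrane and fundus photographs will miss fine capillaries at 5×. That could badly distort vessel length or branch counts. Your readout, though, only needs the position of the advancing front, where perfused sprouts and loops are usually packed closely with larger vessels just behind. Missing the innermost 50 µm all round would inflate the area by about 19% for the smallest gap and 7% for the largest. Even 100 µm gives only about 39% and 15%.

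Contrast is another difference, since your vessels are bright on dark and the training vessels were probably the reverse. If the software cannot accommodate that, the tracing will fail conspicuously on the first overlay, and inverting the image is trivial. Leakage of dextran from immature vessels will blur the front, particularly later after injection, but your colleague faces the same haze, and it should mostly cause local disagreements. Sprouts that are not yet perfused are invisible to both of you.

The error with the most leverage would be a false vessel in the middle of the wound, because a boundary drawn through the innermost objects could jump inward to meet it. However, an isolated trace in an otherwise empty gap is easy to spot, and your planned debris check covers exactly that.

I would expect roughly comparable values, generally within a few tens of percent, with the automated gaps perhaps slightly larger and proportional agreement loosest on day 9. I'm fairly confident of that, and would run it as you describe without retraining.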